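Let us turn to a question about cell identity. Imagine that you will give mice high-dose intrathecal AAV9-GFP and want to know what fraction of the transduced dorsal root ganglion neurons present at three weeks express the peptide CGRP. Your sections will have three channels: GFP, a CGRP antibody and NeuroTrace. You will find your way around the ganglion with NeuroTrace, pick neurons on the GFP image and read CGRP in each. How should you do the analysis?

Whenever you see a fraction, ask what admits a cell to the denominator. With this vector and route at a high dose, some intensely GFP-positive neurons in mouse sensory ganglia have no NeuroTrace staining. An investigator who outlines neurons on that stain and then asks how many are green leaves those cells out, and the percentage transduced can come out low. That investigator needs to look beyond the outlines.

Now see what admits a cell in our experiment. It is GFP. NeuroTrace only tells us where we are in the section. A bright green neuron with no Nissl signal is picked just like its stained neighbor, and we read its CGRP in the same way. The absence of the counterstain cannot remove it, so we can proceed with an ordinary colocalization count.

First, acquire the images with GFP below saturation, so that you can see nuclei, and keep the settings consistent across sections.

Second, locate the ganglion and hide the CGRP channel, so that the answer cannot influence your choice of cells.

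Third, outline every GFP-positive neuronal cell body with a visible nucleus, using the same GFP criterion throughout. Space your sections so that you do not count a cell twice.

Fourth, bring back the CGRP channel and score each outline against a threshold set from your staining controls.

Fifth, divide the number of neurons positive for both GFP and CGRP by the number of GFP-positive neurons, and multiply by one hundred. Do this for each mouse, and then summarize across mice.

You may recall that this treatment also leaves satellite glial nodules in place of some neurons. Our question concerns the transduced neurons present at three weeks, and those are the cells we have sampled. So select on GFP as planned, and report the percentage of those neurons that express CGRP.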